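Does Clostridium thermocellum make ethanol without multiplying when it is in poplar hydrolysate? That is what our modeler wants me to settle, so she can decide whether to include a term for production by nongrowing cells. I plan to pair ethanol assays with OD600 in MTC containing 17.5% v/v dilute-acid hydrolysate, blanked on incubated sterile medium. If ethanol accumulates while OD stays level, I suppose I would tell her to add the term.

That conclusion depends entirely on level OD meaning level biomass. This organism can lighten poplar hydrolysate medium enough to read below the blank. The support is only negative readings and fading noticed by eye, but I could easily credit nongrowing cells with ethanol made during hidden growth.

I can keep the ordinary blank to identify obvious growth. For level stretches, I will spin culture and blank samples, shielded from air, and promptly compare the supernatants against water at 600 nm.

If mine is paler, or the trace goes negative, my first resort is subtracting each sample's own supernatant, which is sound photometry still untested in this system. So from time zero I will read whole samples against water, spin them clear anaerobically, read the supernatants promptly at the same path length, and track the difference. Sterile medium gets the same handling. Pellet protein will check apparent or borderline gains, since precipitate also spins down.

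I will recommend the extra term only if ethanol rises while OD stays level with matching supernatants, or while the corrected OD stays level.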